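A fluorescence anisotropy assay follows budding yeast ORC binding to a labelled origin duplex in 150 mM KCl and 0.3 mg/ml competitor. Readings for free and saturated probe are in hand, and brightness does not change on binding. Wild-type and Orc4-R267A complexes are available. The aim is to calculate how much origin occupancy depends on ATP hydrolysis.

Anisotropy averages over free and bound probe, so occupancy is f = (r − r_free)/(r_bound − r_free). With ORC in excess, f = [ORC]/(K + [ORC]), where K is the apparent dissociation constant. Anything that raises K therefore lowers occupancy, whether or not hydrolysis is involved.

R267A, despite normal footprints in mild buffer, loses ATP-stimulated binding under stringent conditions. Hence estimate hydrolysis dependence from wild type alone, as f(ATP) − f(ATPγS) below saturation, expecting little difference. The mutant's defect is known from gel shifts, so check it here with and without ATP.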